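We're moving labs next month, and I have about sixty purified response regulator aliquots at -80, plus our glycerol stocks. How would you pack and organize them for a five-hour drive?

Use dry ice in a thick foam shipper. About 10 kg will comfortably cover a few boxes, even with an overnight delay. Put the tubes in prechilled cryoboxes, band the lids, bag them and surround them with dry ice. Leave the shipper able to vent, and carry it apart from passengers, with fresh air circulating.

Map the boxes beforehand, and split each protein and duplicate strain stocks between two shippers. Leave backups of irreplaceable strains behind until you've restreaked them, and check your institution's transport rules for GM strains.

Have the destination freezer at -80 the day before. Carbon dioxide can enter tubes and acidify protein on thawing, so use O-ring caps and sealed barrier bags, then leave the aliquots unbagged at -80 for several days before use.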